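Repetition reveals uncertainty only in the things allowed to vary. When neuroscientists ask which layer of an artificial network best resembles an auditory brain region, fresh listeners return much the same answer, yet another measure of resemblance can select another layer. Every listener had been scored one way.

Likewise, repeated simulations of one protein may consistently favour one model of atomic forces, while another protein favours its rival. In both cases, the error bars omit a choice that every repeat shared.

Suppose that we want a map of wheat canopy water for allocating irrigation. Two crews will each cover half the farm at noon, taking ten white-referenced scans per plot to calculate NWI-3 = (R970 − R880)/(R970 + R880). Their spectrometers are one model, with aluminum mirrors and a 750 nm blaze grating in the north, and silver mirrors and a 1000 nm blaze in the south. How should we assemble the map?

All ten scans share one set of optics, as the listeners shared a metric and the simulations a protein. Any bias survives averaging, and here it could send water to a half that only looks drier. Which half cannot be predicted.

Different mirrors and gratings can offset 970 nm indices despite white referencing, possibly because silicon responds weakly there, so stray light and residual dark signal matter more. Before mapping, read the same wet and dry plots simultaneously with both units, matching height, field of view, panel and smoothing. Plot the north-minus-south differences against the pair means. If there is no trend, add the mean difference to the southern values; otherwise use Deming regression, which allows error in both instruments. Merge the halves once corrected differences on held-out plots center on zero.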